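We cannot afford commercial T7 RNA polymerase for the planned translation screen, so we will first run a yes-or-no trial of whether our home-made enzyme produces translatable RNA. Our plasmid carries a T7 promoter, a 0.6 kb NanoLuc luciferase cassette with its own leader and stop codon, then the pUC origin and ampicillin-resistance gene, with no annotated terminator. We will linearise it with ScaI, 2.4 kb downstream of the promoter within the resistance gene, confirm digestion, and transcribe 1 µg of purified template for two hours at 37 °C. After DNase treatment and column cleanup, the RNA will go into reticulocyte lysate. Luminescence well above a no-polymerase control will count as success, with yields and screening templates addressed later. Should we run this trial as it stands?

The trial needs only to show that the enzyme makes some RNA that can be translated, so the question is what could give a false answer. The missing terminator should not, because linearisation defines the end of the transcript. ScaI leaves blunt ends, avoiding the spurious initiation associated with 3′ overhangs, and cutting the resistance gene has no consequence in vitro.

The expected run-off RNA is 2.4 kb, including about 1.8 kb of vector sequence after the cassette. That is well within the reach of T7 polymerase. Pausing or termination in the origin could produce mixed lengths, but those molecules would already contain the whole reporter, whose stop codon keeps ribosomes out of the vector sequence. A long untranslated tail can promote decay in cells, but should matter much less in a short lysate reaction.

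A more serious possibility is weak translation, since no cap or poly(A) tail is described. However, reticulocyte lysate translates uncapped, unadenylated RNA at reduced efficiency, and the detection margin is large. Just 100 ng of this transcript is roughly 0.1 pmol, so even one protein per hundred transcripts would give nearly a billion NanoLuc molecules, comfortably detectable in a luminometer. RNase in the home-made enzyme could erase that margin, but a preparation that destroys its own product would deserve to fail this test.

A false positive would require light that does not depend on the RNA you made. Surviving plasmid and carried-over polymerase might in principle continue transcription in the lysate, but DNase and column cleanup work against both, and that signal would still require active enzyme. Substrate background and any expression from the DNA alone are represented in the no-polymerase control.

None of these concerns undermines a yes-or-no reading, and those that affect efficiency belong to the yield work you have already deferred. Run the trial as it stands.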